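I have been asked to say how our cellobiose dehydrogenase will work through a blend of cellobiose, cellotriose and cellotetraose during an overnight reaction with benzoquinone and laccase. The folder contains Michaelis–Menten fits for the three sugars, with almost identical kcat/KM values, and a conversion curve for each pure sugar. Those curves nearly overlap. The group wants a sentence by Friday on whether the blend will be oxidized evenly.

Nothing in this folder shows the sugars competing. Longer chains can go first in a blend even when separate constants and curves match, although the evidence comes from one enzyme. I will run an equimolar blend in triplicate with our benzoquinone and laccase, and quantify every sugar and its acid chromatographically at several times before conversion finishes. From the fractions converted, f, I will calculate ln(1 − fA)/ln(1 − fB) for each pair and compare it with their kcat/KM ratio. Meanwhile, my sentence is that the individual efficiencies are similar, but longer chains may still be consumed first.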